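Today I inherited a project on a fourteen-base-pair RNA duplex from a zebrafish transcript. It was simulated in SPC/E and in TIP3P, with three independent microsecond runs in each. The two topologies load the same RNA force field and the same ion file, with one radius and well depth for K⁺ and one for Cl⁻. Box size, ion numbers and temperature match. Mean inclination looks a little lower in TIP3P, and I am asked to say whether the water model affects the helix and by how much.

Inclination values like these come from a helix responding to its own force field, the surrounding water and the cations that screen its phosphates. A difference between two sets of runs can come from any input that changed, or from limited sampling.

Often a change of water brings a change of ions, because setup tools load parameters fitted to each water model. The K⁺ commonly paired with SPC/E binds the major groove and phosphates more, and it can produce much of an apparent water effect. In that situation I would need to exchange the ion sets between the waters.

Here, though, both topologies use the same ion radii and well depths. There is nothing to exchange, and water is the only input that differs. The direct comparison answers the question, so I will proceed as follows.

1. I will plot inclination against time for each run and discard the initial relaxation.
2. I will leave out two base pairs at each end and average over the central ten. I will not use end-to-end distance, because frayed ends distort it.
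3. I will take one mean per run, since neighboring frames are correlated, and calculate the mean and standard deviation s of the three values for each water.
4. I will subtract the TIP3P mean from the SPC/E mean. The standard error of that difference is √(s₁²/3 + s₂²/3), and I will use a Welch t interval because there are so few runs.
5. If the interval excludes zero, I will report the difference as an effect of the water model. Otherwise, I will report it as unresolved and give the interval.

Any change in ion binding between these boxes would itself be a consequence of changing the water. My conclusion will apply to this duplex, RNA force field and ion set. It will not establish a particular mechanism, such as water bridges, or show which water is closer to reality.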